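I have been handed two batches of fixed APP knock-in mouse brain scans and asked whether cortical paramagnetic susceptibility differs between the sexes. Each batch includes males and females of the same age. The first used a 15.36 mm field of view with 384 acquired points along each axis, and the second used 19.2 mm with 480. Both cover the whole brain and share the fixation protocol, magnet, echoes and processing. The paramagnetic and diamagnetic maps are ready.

First I need the acquired voxel size, which is field of view divided by matrix. If one batch were coarser, DECOMPOSE-QSM could give it a higher paramagnetic mean and a weaker diamagnetic one, and I might mistake that for iron. But 15.36/384 and 19.2/480 both give 0.04 mm. The resolution already matches, so I have no reason to crop k-space or reconstruct again. I will use the existing maps, average each animal's cortex without vessels or artifacts, and compare the sexes with batch as a covariate, as I normally would.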